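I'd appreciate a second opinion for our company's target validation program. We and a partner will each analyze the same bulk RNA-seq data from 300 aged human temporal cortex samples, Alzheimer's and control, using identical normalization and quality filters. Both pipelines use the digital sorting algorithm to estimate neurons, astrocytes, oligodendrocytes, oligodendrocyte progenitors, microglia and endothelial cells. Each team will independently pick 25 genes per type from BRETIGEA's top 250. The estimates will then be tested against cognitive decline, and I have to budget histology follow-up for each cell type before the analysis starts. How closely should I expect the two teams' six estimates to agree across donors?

With the data and preprocessing identical, disagreement will come from marker choice. Two random draws of 25 from 250 share only two or three genes on average. The digital sorting algorithm treats each set as exclusive to its cell type, so agreement depends on largely different genes tracking the same signal across donors. Having 300 donors measures that agreement precisely but does not improve it.

For neurons, astrocytes and oligodendrocytes, abundant and distinctive transcripts should make the choice fairly unimportant. Microglia and endothelial cells are scarcer but have many distinctive genes. These cells also change their expression with age and disease, particularly reactive astrocytes and microglia. Averaging 25 genes should dampen the differences between lists, although both teams could agree on a signal that partly reflects activation.

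Oligodendrocyte progenitors are harder. They contribute little cortical RNA, and many genes enriched in them are also expressed by neurons, astrocytes or mature oligodendrocytes. A gene can rank highly in isolated progenitors while most of its bulk reads come from those more abundant neighbours. As neurons decline and astrocytes react in Alzheimer's disease, one list could track neuronal loss and another gliosis or myelin content. The two estimates could then show different, even opposite, associations with cognition.

The reasonable expectation is strong agreement in donor ranking for five types, with correlations of roughly 0.8 or higher as a judgment, and distinctly weaker, possibly negligible, agreement for progenitors. That pattern is more certain than the numbers, and absolute proportions may differ even when rankings match.

Histology for the five can be budgeted as ordinary confirmation. For progenitors, the budget should cover direct counting, for example by PDGFRA with OLIG2, before any target decision rests on either a positive or a null association.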